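**Recovering missing C–H signals with D2O**

**A DMSO-d6 spectrum can hide carbon-bound protons**

When you solve a polyphenolic acid's structure by NMR, treat the C–H count in DMSO-d6 as a lower bound. In salvianolic acid O, an aromatic proton and an oxymethine proton, on either side of an aryl ether, go unseen in this solvent. Both emerge as broad singlets when a little D2O is added. The usual reagent for removing OH signals also reveals C–H signals.

Taking the first spectrum as complete can make a trisubstituted ring look tetrasubstituted. It also costs you the very protons whose NOESY cross-peak locates the ether. Be alert when the count falls short of the formula or a coupling has no visible partner.

The likely explanation is that the signals broaden into the baseline. Why they would do so is unknown. Exchange between conformations or hydrogen-bonded states is one possibility, and trace metal salts in the preparation are another.

**Add D2O and recount**

Compare your C–H count with the high-resolution MS formula, allowing for OH and COOH protons. If it falls short, **add a few microlitres of D2O to the same DMSO-d6 tube and reacquire with the same settings.** Look for peaks that appear, and count them even if they are broad.

Some carbon signals can still be missing from the ¹³C spectrum, including those of the recovered C–H sites. Read their shifts from HSQC and HMBC cross-peaks, starting at room temperature. Recording these spectra at 328 K is a workable option for remaining gaps, though it is not known to be better.

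With the count complete, you can connect the units by HMBC and locate the ether by NOESY, including cross-peaks from the recovered protons.

**Beyond one aryl ether acid**

Loss and recovery are established for this one compound. Its relatives, salvianolic acids K and P, share its glyceric acid aryl ether unit. They too give complete C–H counts in DMSO-d6 with D2O, each with a broad oxymethine signal. Whether they or other polyphenolic acids lose signals without D2O is uncertain, so check the count for any such compound and try D2O first if it is short.

If your assignments already account for the formula, proceed. If they do not, add D2O and recount before deciding how any ring is substituted.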